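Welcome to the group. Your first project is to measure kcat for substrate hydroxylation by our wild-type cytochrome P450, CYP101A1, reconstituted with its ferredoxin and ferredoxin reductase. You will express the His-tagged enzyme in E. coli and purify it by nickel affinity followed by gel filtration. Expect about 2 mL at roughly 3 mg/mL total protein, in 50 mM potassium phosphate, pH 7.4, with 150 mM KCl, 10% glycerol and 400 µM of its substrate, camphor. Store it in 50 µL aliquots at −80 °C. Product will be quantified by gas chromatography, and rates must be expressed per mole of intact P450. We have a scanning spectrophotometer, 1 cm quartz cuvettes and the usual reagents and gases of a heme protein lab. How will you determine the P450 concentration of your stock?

The concentration must count intact P450, since any error passes directly into kcat. Total protein includes apoenzyme and contaminants, while a pyridine hemochrome assay also counts heme in the inactive P420 form. The ferric Soret band depends on spin state, and camphor with potassium shifts it from about 417 to 391 nm. The natural choice is therefore the reduced carbon monoxide difference spectrum, whose peak near 450 nm reports heme that retains its cysteine thiolate ligand.

That method would give a convincing but low value if some intact enzyme failed to form the complex. Bound camphor slows CO binding but does not prevent it at saturating CO, and camphor, potassium and glycerol all stabilise the enzyme, so the storage buffer is a suitable diluent. Dithionite reduces CYP101A1 without its partner proteins. Incomplete reduction or damage during the measurement would show in successive scans as a peak still rising or giving way to one at 420 nm. Interference from E. coli hemoproteins should be negligible after two columns, and the coloured redox partners are absent from the stock.

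Material is not limiting either. Taking a mass of about 47 kDa, 3 mg/mL corresponds to at most about 64 µM. One 50 µL aliquot diluted to 1 mL gives up to 3.2 µM, or a difference absorbance of up to 0.29 with the standard coefficient of 91 mM⁻¹ cm⁻¹, which is comfortably measurable.

The standard CO difference assay can therefore be used with high confidence. Thaw an aliquot, as for the kinetics, and dilute it twentyfold in storage buffer in a semimicro cuvette. Add a few grains of fresh sodium dithionite and record a baseline from 400 to 500 nm. Bubble gently with CO in a fume hood, then scan until the peak, near 446 nm for this enzyme, stops growing. Subtract the absorbance at 490 nm from that at the peak, divide by 0.091 and multiply by 20 to obtain the stock concentration of intact P450 in µM.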